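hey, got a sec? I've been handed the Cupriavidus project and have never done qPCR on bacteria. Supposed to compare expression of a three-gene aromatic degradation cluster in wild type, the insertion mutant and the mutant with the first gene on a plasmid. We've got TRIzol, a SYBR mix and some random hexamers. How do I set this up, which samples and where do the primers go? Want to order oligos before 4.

Sure. Run wild type and mutant, both with empty vector, plus the complemented strain, each with and without the aromatic, in biological triplicate. Grow on pyruvate or fructose so the mutant grows too, then induce at mid-log for about an hour.

For today's order, aim for 80 to 150 bp products and a 60 °C Tm:

- Put one pair in gene 1, downstream of the insertion and within the cloned region. It also detects plasmid transcript.
- Put one pair each in genes 2 and 3, outside the cloned region, to check polarity. If complementation restores their expression, the plasmid may have recombined into the locus, so check by vector-to-chromosome junction PCR before crediting gene 1 alone.
- Add gyrB and rpoD as references.

Order DNase and reverse transcriptase if you lack them. Extract with TRIzol, treat with DNase, and reverse transcribe 500 ng with hexamers. Include no-RT and no-template controls, and check primer efficiencies by dilution series.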